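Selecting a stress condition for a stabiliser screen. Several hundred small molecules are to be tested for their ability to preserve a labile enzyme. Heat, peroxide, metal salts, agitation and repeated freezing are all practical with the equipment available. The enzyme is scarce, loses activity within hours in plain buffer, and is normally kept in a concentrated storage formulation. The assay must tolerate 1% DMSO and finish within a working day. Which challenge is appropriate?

I'd use mild heat. It is easy to apply evenly across a plate, can be tuned to fit the day, and favours compounds that bind and stabilise the folded enzyme. Since yours already decays within hours in plain buffer, 30 to 37 °C may be enough.

First get it out of the storage formulation, because residual glycerol, sugars or salt can protect it and flatten your window. Dilute at least 100-fold if activity allows, or desalt just before use. Keep the stock cold until then, and include about 0.01% Tween 20, if tolerated, to limit losses to plastic.

Run a small pilot in the final buffer with 1% DMSO, testing roughly 30 to 50 °C for 15, 30 and 60 minutes. Choose conditions leaving 20 to 30% activity. Sealed PCR plates in a thermal cycler give even heating at 10 µL per well, which spares enzyme. Screen at 10 to 50 µM for drug-like compounds, with 10 to 15 minutes of preincubation, then heat, cool and add substrate. Osmolytes and similar excipients need far more, typically 0.1 to 1 M.

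Put unheated and heated DMSO controls on every plate, plus a known protector such as a ligand or the storage formulation, and aim for Z′ above 0.5. Stagger the plates so that the enzyme spends the same time diluted on each. Retest hits with and without heat across a dose range to identify activators and assay interference. Stabilisers that also inhibit can be missed, so dilute well into the readout. Finally, confirm that hits slow the decay at your normal working temperature.

The other stresses are better when they match the failure you want to prevent. Choose freezing and thawing for a frozen product, or agitation for shipping damage, though both are harder to reproduce in plates. Use peroxide or metals only if oxidation or metal damage is the known problem, since they mostly find scavengers and chelators.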